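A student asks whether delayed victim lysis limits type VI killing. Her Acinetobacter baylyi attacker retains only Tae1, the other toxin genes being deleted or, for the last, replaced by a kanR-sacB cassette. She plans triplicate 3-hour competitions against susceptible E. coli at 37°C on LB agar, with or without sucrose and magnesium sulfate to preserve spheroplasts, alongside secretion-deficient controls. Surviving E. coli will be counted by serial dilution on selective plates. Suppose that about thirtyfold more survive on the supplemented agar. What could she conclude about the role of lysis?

Let's start with why sucrose protects spheroplasts. The method comes from bacteria such as laboratory E. coli, for which sucrose is essentially an inert solute. Here we need it to be inert for both partners, but our attacker carries sacB. This encodes levansucrase, which makes sucrose toxic to Gram-negative bacteria, and is the very reason the cassette works for counterselection in A. baylyi.

Would that matter within three hours? Osmoprotection typically uses roughly 10–20% sucrose, which matches or exceeds counterselection levels. Salty LB and 37°C may soften the toxicity, but we don't need the attackers to die outright. Killing depends on contact, so if they stall while E. coli keeps doubling, victims can grow into microcolonies with protected interiors. Thirtyfold is only about five doublings' worth, well within reach of reduced killing plus growth. Our secretion-deficient controls could look fine, because a sick attacker and a healthy one both kill nothing when they can't secrete.

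We might also wonder whether osmolarity or magnesium changes firing or Tae1 potency. That is possible, and comparing sheath dynamics and victim rounding would check it, but we have much less reason to expect a large effect there than from feeding the attacker its counterselection agent.

So she could conclude that the supplement improves E. coli survival, but she couldn't attribute that to delayed lysis. Sucrose poisoning of the attacker probably contributes and could explain the whole difference. We should remove the cassette to leave a clean deletion, build the secretion-deficient control in that background, and repeat while counting both species. Plating the present attacker after three hours on each agar would quickly show how much it suffers. If protection persists with healthy, normally firing, sacB-free attackers, and intact spheroplasts accumulate at the boundary, we have good evidence that delayed lysis limits killing.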